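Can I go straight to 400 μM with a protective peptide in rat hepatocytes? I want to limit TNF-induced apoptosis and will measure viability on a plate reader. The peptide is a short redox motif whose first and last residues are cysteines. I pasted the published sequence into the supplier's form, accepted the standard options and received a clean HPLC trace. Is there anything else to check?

Check the certificate's termini against the published methods. Standard orders usually have free ends (H-, -OH), and a peptide like yours can protect when capped (Ac-, -NH2) yet severely injure cells when uncapped. If yours is free-ended, assume 400 μM will harm them, whatever the purity, and reorder it acetylated and amidated.

This toxicity is poorly documented, so test each form alone at 10–600 μM, using your intended medium, density and duration. Attempt rescue only where 100 × (treated − blank)/(untreated − blank) stays around 90% or higher.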